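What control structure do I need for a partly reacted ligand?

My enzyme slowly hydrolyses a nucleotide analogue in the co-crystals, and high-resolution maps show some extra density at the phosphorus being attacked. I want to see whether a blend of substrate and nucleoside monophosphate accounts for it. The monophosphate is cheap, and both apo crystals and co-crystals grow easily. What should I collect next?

Best answer: Collect those same co-crystals after they finish reacting. Leave them without extra analogue, and sample several ages until omit maps lose the leaving group but retain the monophosphate. Build your mixture's product from that density.

Product born in the site can remain as inversion left it, with an oxygen on the attack axis, even without ordered metal. Purchased product may bind in a relaxed pose, leaving your density looking like an intermediate. The evidence is limited to one enzyme, so run a soak too and check which pose reaches the peak.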